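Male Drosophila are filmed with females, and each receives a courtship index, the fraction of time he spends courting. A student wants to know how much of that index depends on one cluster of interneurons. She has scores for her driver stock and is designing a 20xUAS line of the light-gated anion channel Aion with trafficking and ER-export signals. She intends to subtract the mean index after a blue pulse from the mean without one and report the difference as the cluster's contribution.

Consider what produces each mean in a simple additive model. A normal male scores

N = R + C,

where C is the cluster's contribution and R is the remainder. Suppose that merely expressing the opsin removes a fraction d of the contribution. An unlit male then scores

U = R + C(1 − d).

If light removes a fraction s of what remains, a lit male scores

L = R + C(1 − d)(1 − s).

The planned subtraction therefore yields

U − L = Cs(1 − d).

This equals C only when silencing is complete and d is zero. If half the function is already lost, even perfect silencing reveals only half the contribution. That difference can still be significant, and adding males will not remove the bias. Detecting it requires another comparison:

N − U = Cd.

Genetic controls supply N. Because greater expression may raise d as well as s, the procedure follows.

1. Begin where d is likely to be small. With these signals, Aion can impair unlit behavior at 20xUAS, whereas 5xUAS can suffice for silencing, so build at 5xUAS. The choice depends on the protein, and KCR1 with the same signals should start in its validated 20xUAS lines.
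2. Estimate N − U first, comparing driver-only and effector-only males with retinal-fed, unlit experimental males.
3. If there is a gap, block stray light, close the bistable channel with 595 nm light, and retest. Lower expression if the gap survives.
4. Measure courtship before opening, after about 5 seconds at 460 nm and 8 mW/cm², and after closing. Assess whether s is adequate by comparison with Kir2.1 or GtACR1 under that driver.
5. Use the lowest tested expression with no gap, adequate inhibition, and recovery. Only if s stays small with enough retinal and light should you add UAS copies, using the same landing site and remeasuring N − U.

The model does not predict d. Evidence for the Aion starting level covers just one larval cell type, so the gap must be measured for this cluster.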